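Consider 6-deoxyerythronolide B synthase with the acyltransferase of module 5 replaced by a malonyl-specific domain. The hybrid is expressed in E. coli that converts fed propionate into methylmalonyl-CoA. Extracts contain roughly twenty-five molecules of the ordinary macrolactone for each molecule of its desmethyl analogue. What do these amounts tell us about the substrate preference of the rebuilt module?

Equating product ratio with preference is customary, but ignores supply. Each extender is incorporated at a rate roughly proportional to its concentration times the module's efficiency with it. Dividing the rates gives

desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA],

where S is selectivity. Because malonyl-CoA is scarce here, even a large S can give 1:25. We must therefore vary supply before judging. Express MatC and MatB to import and activate malonate, and compare 0 and 20 mM malonate at fixed propionate. Shifts can exceed a hundredfold, though few domains have been checked. If yours barely responds, verify that malonyl-CoA rose.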